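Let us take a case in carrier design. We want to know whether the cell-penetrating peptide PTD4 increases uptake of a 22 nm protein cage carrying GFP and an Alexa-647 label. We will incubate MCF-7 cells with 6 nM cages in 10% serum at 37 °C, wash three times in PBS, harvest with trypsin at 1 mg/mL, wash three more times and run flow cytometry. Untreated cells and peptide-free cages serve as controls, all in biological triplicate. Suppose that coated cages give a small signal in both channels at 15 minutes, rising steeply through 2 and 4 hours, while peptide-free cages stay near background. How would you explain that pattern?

We first need to ask where the fluorescence is, because a flow cytometer counts a cage stuck to the membrane just as it counts one inside the cell. Cell-penetrating peptides can cling to the surface, so this could in principle mimic uptake. Here, however, we harvest with trypsin at 1 mg/mL, which cleaves exposed peptide and the surface proteins that hold it, and we wash three times on either side of that step. The time course also helps. Surface binding would usually be well under way by 15 minutes and then level off, whereas our signal starts small and climbs for hours. Residual surface material may contribute to the first reading, but it is a poor explanation for the later rise.

We next compare the two channels. Alexa-647 follows the labelled cage, and GFP follows its cargo. Their joint increase is what we expect if loaded cages are accumulating, and free dye could not supply the GFP signal. Peptide-free cages carry the same fluorophores at the same concentration in the same serum, yet remain near the untreated background. At 6 nM, ordinary fluid-phase uptake therefore brings in too little to account for the result.

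The size and timing suggest the route. A 22 nm protein assembly is much too large to diffuse through a lipid bilayer, but fits easily inside an endocytic vesicle. PTD4 can concentrate cages at the membrane, where repeated rounds of endocytosis carry them inward. After 15 minutes, little has entered. Over 2 to 4 hours, entry outpaces degradation and recycling, and fluorescence builds up. Those totals include cages within endosomes, so our conclusion concerns entry into the cell rather than release into the cytosol.

We conclude that PTD4 promotes progressive uptake of the cages and their GFP cargo into MCF-7 cells, most probably by increasing membrane attachment and subsequent endocytosis.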